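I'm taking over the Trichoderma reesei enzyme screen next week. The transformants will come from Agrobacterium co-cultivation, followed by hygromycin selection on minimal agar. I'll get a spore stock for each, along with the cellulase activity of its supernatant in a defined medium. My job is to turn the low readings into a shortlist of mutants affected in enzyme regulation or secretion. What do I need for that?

I should grow every low producer beside the parent on rich and unsupplemented minimal agar before shortlisting it. A starving mutant could give little enzyme simply by making little mycelium. It is tempting to think the selection plates excluded such strains, but in at least one other fungus this procedure recovers mutants unable to grow alone on minimal medium. That isn't established for Trichoderma, so I'll look directly.

I'll raise bacteria-free, single-spore cultures on rich medium and wash the conidia to remove carried-over nutrients. Then I'll spot 2 μl at 10^7/ml, well apart, on potato dextrose agar and antibiotic-free minimal agar. I'll compare diameter and appearance over 7 days at 25°C, taking readings before colonies meet.

If a strain lags only on minimal agar, I'll first try amino acids, vitamins and nucleobases, pooled and then singly, and see whether growth and cellulase both return. If it lags on both plates, I'll judge its activity per unit of biomass. Those that match the parent on both go on the shortlist for complementation.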